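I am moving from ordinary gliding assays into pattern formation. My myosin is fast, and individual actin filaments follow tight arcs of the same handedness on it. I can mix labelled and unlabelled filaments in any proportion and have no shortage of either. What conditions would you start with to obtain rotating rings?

Keep the surface density moderate, around 15 filaments/µm², where collective movement is just getting started. Try 2.4 µM actin with a little tracer, bind it without ATP, rinse, then supply ATP and look for established rings after ten minutes. Extra actin brings more collisions, but it seems to trap filaments in flow-aligned streams, delaying and suppressing rings long before the surface saturates. Longer movies recover only some of them. Few densities have been explored, so adjust by what you see: go down for persistent streams and up for solitary circling.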